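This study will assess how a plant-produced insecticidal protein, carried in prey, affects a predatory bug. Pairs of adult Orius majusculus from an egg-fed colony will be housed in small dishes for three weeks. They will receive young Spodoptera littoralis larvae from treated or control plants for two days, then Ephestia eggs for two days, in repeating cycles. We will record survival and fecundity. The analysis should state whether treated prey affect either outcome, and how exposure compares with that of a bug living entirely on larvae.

The natural first calculation sets exposure at 50%, because larvae are available half the time. That assumes the bugs attack larvae just as readily between egg meals. In fact, they remove only about a third as many per prey period as bugs kept on larvae alone. We will therefore base the analysis on prey counts.

1. For each plant type, we will set up larvae-only, alternating and predator-free dishes. All will receive the same surplus of larvae during prey periods, since the number offered can affect removal. A pilot will run for two or three cycles.

2. After each prey period, we will count remaining larvae and living bugs. Losses in larvae-only dishes must clearly exceed predator-free losses before we use the counts.

3. We will subtract mean predator-free losses and divide by the number of living bugs, giving removal per predator per prey period. The alternating value divided by the larvae-only value is the ratio R.

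4. Relative intake will be estimated as R multiplied by the fraction of time larvae are offered. A planning value of 0.3 gives 0.3 × 0.5, or about 15%. This conversion to intake and dose is untested, and a missing larva has not necessarily been eaten.

5. The main assay will include eggs alternating with no prey, with half the replicates starting on each phase. This control is informative provided its bugs survive the gaps, which these adults normally do. If they perform as well as bugs given larvae between egg meals, the larvae add no detectable benefit.

6. We will compare survival and fecundity between plant types within each schedule, since toxic effects can persist under alternation.

If R is near 1, we will approximate intake from the schedule. If it is much lower, we will use the measured ratio. In either case, the larvae-only comparison will serve as our worst case.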